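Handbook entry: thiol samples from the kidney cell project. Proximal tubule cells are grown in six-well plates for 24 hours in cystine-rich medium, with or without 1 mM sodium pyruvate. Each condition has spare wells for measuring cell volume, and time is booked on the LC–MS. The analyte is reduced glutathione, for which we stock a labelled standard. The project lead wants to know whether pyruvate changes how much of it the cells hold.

Most people would first reach for N-ethylmaleimide (NEM) extraction, and here they would be right.

1. Check which thiol is wanted. NEM misleads when free cysteine is compared across pyruvate levels, because capping draws cysteine back out of its reversible pyruvate adduct. That adduct needs cysteine's free amino group. In glutathione, this group is tied up in a peptide bond, so the same reservoir cannot form.
2. Wash the cells twice with ice-cold saline on ice, to remove medium and slow metabolism.
3. Scrape each well into 500 µL of 80% methanol containing NEM and 2 mM ammonium formate, pH 7. Keep NEM in excess over total thiols, so that glutathione is capped before it oxidises.
4. Add equal amounts of NEM-capped labelled glutathione, to correct for later losses and ion suppression.
5. Centrifuge at 17,000 × g for five minutes at 4°C to remove protein, and analyse the supernatant.
6. Divide the glutathione–NEM peak area by the standard's, then by cell volume, since cell size and number may differ. Report fold changes against the pyruvate-free wells.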